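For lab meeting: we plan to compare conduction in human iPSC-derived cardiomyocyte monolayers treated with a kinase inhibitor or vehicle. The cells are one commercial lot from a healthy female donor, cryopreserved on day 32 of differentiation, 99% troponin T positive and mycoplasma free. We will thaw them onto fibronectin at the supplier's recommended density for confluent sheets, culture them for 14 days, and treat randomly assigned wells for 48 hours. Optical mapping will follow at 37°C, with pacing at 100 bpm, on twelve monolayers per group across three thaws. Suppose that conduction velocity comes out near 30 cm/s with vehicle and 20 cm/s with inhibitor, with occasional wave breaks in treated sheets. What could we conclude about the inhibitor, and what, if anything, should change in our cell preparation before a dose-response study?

The straightforward reading is that the inhibitor slows conduction by (30 − 20)/30, or about a third. Before accepting that, we should ask whether our preparation could have produced the difference.

Could the cells be too immature? Our 30 cm/s is below adult ventricular velocity but reasonable for these monolayers, and 14 days should allow recovery and coupling after thawing. Immaturity may affect the size of the response, but both groups share it.

Could the high purity leave us short of supporting cells? Fibroblasts help three-dimensional tissues compact, but our sheets have fibronectin to attach to and already conduct well. Adding fibroblasts could itself slow conduction and would give the drug another cell type to act on. Patchy seeding or a poor thaw could cause wave breaks, but random assignment across three thaws makes either an unlikely explanation for breaks confined to treated sheets.

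What about the measurement? Solvent is covered by the vehicle group, while fixed temperature and pacing remove two major influences on velocity. The mapping dye, illumination and any motion uncoupler can affect excitability, but exposure is brief and shared. An interaction with the inhibitor remains possible, although nothing here points to one.

The mechanism is less clear. Reduced sodium current, depolarisation, weaker gap junction coupling or cell injury over 48 hours could each slow propagation and break waves. All would be real effects of the compound, but mapping alone would not separate them or implicate the intended kinase.

Provided the difference holds across the thaws, we can conclude with good confidence that this exposure slows conduction in this donor's cardiomyocytes. The wave breaks suggest a possible proarrhythmic effect without establishing a risk in patients. We should take the cell preparation into the dose-response study unchanged, expecting controls near 30 cm/s and probably greater slowing as the dose rises.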